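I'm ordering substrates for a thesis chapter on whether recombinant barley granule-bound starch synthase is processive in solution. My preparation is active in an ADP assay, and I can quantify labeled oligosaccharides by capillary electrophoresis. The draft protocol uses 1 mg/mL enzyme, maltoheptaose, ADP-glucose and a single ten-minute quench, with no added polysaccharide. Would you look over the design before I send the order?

Add maltotriose and maltooctaose to the order, plus small amounts of the other available lengths. Maltoheptaose lies at a boundary: this enzyme looks distributive on shorter chains but becomes about three times faster, and apparently processive, at eight glucose units. Your draft could mistake rapid reuse of released products for retention.

First measure each length's relative rate, k, at equal, subsaturating molarity. Then run separate maltotriose and maltooctaose time courses with 5 mM acceptor and 7.5 mM ADP-glucose. Begin sampling at a few percent conversion, allowing around an hour for the longer sugar and several hours for the shorter. Exclude anything collected after the donor is spent.

Predict distributive concentrations from dc(n)/dt = k(n−1)c(n−1) − k(n)c(n), where n is chain length, and overlay both datasets at equal glucose incorporation. Look for an early tail that the model cannot explain.

The evidence for retention is indirect, so check whether the share of maltooctaose products with multiple additions stays positive when extrapolated to zero conversion. Write up short and long acceptors separately.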